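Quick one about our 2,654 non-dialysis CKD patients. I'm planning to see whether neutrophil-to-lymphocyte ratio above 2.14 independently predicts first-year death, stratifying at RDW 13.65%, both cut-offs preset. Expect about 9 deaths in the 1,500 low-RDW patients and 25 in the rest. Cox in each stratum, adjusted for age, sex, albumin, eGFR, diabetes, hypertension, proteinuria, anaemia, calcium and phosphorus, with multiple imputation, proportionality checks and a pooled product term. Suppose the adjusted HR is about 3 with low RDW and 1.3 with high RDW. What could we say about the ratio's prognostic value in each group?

Very little in either group. Those results wouldn't establish that the ratio predicts death with low RDW, that it fails with high RDW, or that the groups differ.

The question is whether there are enough deaths for the model. Falling a little short of ten per variable is often tolerable, but you have at least eleven coefficients on 9 and 25 deaths, or about 0.8 and 2.3 each. The low-RDW model may not converge, and overfitting could easily produce an HR of 3.

Even before adjustment, with patients split fairly evenly at 2.14, the rough 95% intervals would be 0.7 to 13 around 3, and 0.6 to 3 around 1.3. The interaction would be about 2.3, with an interval of roughly 0.4 to 12. Preset cut-offs and imputation can't make up for so few deaths.

I'd fit one whole-cohort model with the ratio continuous, adjusted only for age and eGFR, and show deaths by stratum descriptively. Comparing the strata needs many more events, through longer follow-up or a larger cohort.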